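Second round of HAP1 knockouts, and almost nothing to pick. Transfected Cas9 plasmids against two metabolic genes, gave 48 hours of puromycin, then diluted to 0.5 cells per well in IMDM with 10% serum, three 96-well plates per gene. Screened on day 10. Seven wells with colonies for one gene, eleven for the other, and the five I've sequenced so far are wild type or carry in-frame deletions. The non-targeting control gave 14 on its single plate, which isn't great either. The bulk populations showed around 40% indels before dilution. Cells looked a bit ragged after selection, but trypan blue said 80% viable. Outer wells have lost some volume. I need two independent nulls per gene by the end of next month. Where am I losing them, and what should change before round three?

You're probably losing them during cloning, with nulls hit hardest. Recovery was about 29% for the control but 5 to 8% for your targets.

- Nulls may grow slowly. Keep existing plates until day 21, sequence everything, and supplement for the pathway (50 µg/mL uridine plus pyruvate if respiratory).
- Cutting and puromycin leave cells stressed. Allow three days' recovery, then seed ten plates per gene at one cell per well in 50% filtered conditioned medium with 20% serum. Fill edge wells with PBS.
- The genes may be essential. Check published HAP1 screens and compare bulk indels at days 3 and 10. Disappearing frameshifts indicate a fitness cost.

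Given your deadline, start a parallel arm with inducible rescue cDNA that resists the guide, or fall back on CRISPRi.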